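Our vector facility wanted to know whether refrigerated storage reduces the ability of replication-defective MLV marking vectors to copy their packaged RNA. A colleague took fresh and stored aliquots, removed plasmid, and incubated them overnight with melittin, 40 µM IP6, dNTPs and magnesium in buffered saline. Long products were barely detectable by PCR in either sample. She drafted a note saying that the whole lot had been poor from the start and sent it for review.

Uniformly weak signals like these can arise when permeabilized murine leukemia virus cores receive dNTPs and IP6 but no ribonucleotides. Even good particles then make little long DNA. Before rejecting the lot, rerun both aliquots with and without 6.7 mM neutralized ATP, and assess storage from the supplemented pair. CTP at 6.7 mM also serves. Do not substitute GTP, UTP or additional IP6, which keep cores intact while leaving synthesis weak. The requirement has been demonstrated in one buffer system, so the paired tubes will show whether it applies to hers.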